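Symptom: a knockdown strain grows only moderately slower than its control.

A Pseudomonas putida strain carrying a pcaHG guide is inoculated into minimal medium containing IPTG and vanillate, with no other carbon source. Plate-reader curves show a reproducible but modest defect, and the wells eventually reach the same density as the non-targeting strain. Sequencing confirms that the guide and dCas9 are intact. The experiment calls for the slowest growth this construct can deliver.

Possible cause: IPTG was present during lag. This may favor cells that happen to repress weakly, even without mutation, so clean sequencing does not exclude it. That mechanism remains a hypothesis.

First remedy: Keep the dose and postpone it. Start washed, uninduced exponential cells in vanillate medium, and add IPTG as soon as the log plot of OD rises steadily. This can cut the lowest growth rate by almost half again. More than an eightfold rise in blanked OD must remain, since cells have to outgrow the enzyme they already contain. Follow the cultures for at least a day.

Verification: Run your original schedule alongside, as the benefit has little testing behind it and may differ for your guide. Take local slopes of ln(blanked OD), then compare the minimum after dosing with the rate before dosing and with induced non-targeting cells at a similar OD. Equal final densities do not mean that repression failed. Added glucose should restore growth if the block is catabolic.

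If both schedules disappoint: Express dCas9 more strongly.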